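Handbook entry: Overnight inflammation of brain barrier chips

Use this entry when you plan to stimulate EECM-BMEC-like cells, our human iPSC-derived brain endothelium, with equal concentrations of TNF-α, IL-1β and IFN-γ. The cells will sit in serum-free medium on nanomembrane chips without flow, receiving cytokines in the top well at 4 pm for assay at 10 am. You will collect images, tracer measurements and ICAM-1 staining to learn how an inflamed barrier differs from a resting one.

1. Titrate before committing to a dose. Run 0, 1, 10, 25, 50 and 100 pg/ml of each cytokine, plus any dose you had planned, in your own medium for your own exposure time. A higher dose copied from another endothelial model can leave you measuring cell loss. Expect modest activation and some leak at 10, disruption of most barriers at 25, and noticeable cell loss at 50 to 100. The evidence for that loss is qualitative, and the pattern is established in only one line.

2. Always stimulate the same side. In monocultures, basal dosing gives less neutrophil transmigration than apical dosing.

3. Look for gaps in the live layer by phase contrast before any assay. Report every chip too damaged to use, because dropping it understates injury.

4. Measure lucifer yellow permeability over one hour, since a layer can look whole and still leak. Calculate endothelial permeability, Pe, from 1/Pe = 1/Ps − 1/Pm, where Ps belongs to the whole system and Pm to coated, cell-free chips. For dual-scale membranes with 3-μm pores, report Ps, because fluid passes too freely to give a usable blank.

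5. Compare with unstimulated chips. Count Pe up to 0.6 × 10⁻³ cm/min as tight, provided those controls qualify.

6. Confirm activation with ICAM-1, normalized to controls from the same experiment. Expect roughly a doubling at 25 pg/ml, along with about triple the permeability.

7. Keep the same dose range if you add pericytes, because cocultures leak about as much as monocultures.

8. Choose your working dose. Begin with 10 pg/ml each for activation or neutrophil trafficking, and 25 for barrier breakdown. Come down if you see cell loss or unwanted leak. Go up from a tight layer only if the response you need is absent.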